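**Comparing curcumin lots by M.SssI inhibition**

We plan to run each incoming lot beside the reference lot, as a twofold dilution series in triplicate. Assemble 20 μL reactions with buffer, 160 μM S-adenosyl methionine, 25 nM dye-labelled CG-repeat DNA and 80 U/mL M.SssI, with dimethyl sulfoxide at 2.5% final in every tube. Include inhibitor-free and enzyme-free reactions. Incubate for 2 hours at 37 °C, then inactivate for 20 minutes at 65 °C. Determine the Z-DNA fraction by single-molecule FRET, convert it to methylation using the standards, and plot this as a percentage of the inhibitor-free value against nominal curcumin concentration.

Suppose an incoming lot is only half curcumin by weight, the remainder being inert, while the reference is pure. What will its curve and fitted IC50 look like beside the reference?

The reactions contain 2.5% dimethyl sulfoxide, and an organic solvent can shift an enzyme's activity, so it is worth asking whether some of the apparent inhibition belongs to the solvent. To distort this comparison, it would have to differ between lots or along the dilution series, or suppress M.SssI so strongly that little signal remained. Here it is the same in every tube, including the inhibitor-free reaction that defines 100%, and 2.5% is a modest level that most enzymes tolerate. Any small change in activity is shared by both lots and divided out on normalisation, so it does not affect the prediction.

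What differs is the amount of curcumin delivered. At every nominal concentration, the incoming lot supplies half as much as the reference. A nominal 20 μM of the incoming lot, for example, behaves like 10 μM of the reference.

On a logarithmic concentration axis, the incoming curve will have the same shape and slope as the reference but will lie to its right by a factor of two, or about 0.30 log units. That is exactly one step of the dilution series, so each incoming tube should match the reference tube at the next lower concentration. Both curves start at 100% methylation and approach the same lower plateau, provided the series extends far enough. Between the plateaus, the incoming lot leaves more methylation at any given nominal concentration.

**The fitted IC50 will be about twice that of the reference**, within replicate error. The curcumin itself is equally potent in both lots, and the higher value reflects the inert material counted in the weighed mass. Report relative potency as the reference IC50 divided by the incoming IC50, which here is about 0.5, or 50%. Replotting against actual curcumin concentration would superimpose the two curves.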